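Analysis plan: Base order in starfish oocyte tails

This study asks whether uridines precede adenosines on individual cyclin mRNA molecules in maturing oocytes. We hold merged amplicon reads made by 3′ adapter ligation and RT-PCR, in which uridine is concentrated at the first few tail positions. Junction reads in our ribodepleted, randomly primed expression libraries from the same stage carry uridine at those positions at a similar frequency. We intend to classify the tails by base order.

Classification will proceed as intended. Junction uridine is suspect when only ligation-PCR amplicons support it, because that approach can inflate it and reanalysis cannot exclude the bias. Here, libraries made without adapter-anchored, gene-specific PCR already agree on both position and frequency, so no further preparation is needed.

We will extract the bases between the genome-verified UTR end and the adapter, then count tails in which initial uridines are followed by adenosines. We will report that count over all recovered tails and read such molecules as consistent with uridylation preceding adenosine addition.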